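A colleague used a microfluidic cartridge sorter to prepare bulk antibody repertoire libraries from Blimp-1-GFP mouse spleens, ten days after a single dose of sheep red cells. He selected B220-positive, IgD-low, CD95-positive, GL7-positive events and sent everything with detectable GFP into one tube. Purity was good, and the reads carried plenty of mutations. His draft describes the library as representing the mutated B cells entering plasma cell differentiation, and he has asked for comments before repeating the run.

The library probably overrepresents early differentiation. GL7 seems to fade as Blimp-1 increases, so his gate excludes a mutated, GFP-bright population. Good purity and mutated reads cannot reveal this, because both describe only what he collected.

He should reopen the saved files, remove the GL7 requirement and display GL7 against GFP. Wild-type germinal center cells define where GFP begins, while CD138 helps locate the bright range. Counting the bright events below his old GL7 cutoff will estimate the loss.

On the repeat, he should collect those cells alongside both dim and bright GL7-positive cells. Taking every GFP-positive event would overshoot, since dim cells lacking GL7 are largely germline and probably extrafollicular. Conventional B220-intermediate, CD138-positive plasma cells should also be omitted at this stage, although CD138 alone is no reason to reject a cell.

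Support for these boundaries is limited. Before pooling, he should sequence small samples of each included and excluded fraction against a follicular B cell background. The draft should also say that germinal center origin is inferred from mutations.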